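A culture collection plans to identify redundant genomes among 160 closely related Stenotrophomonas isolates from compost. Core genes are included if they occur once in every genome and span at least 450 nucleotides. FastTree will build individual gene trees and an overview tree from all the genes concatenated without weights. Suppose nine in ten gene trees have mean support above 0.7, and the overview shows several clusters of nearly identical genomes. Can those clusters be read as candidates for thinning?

A branch support depends on both the alignment and the program that computes it. For a locus with n internal branches, its mean under program P is m(P) = (sum of supports)/n, on a 0–1 scale.

A support filter keeps that locus when m(P) ≥ c. Changing programs therefore admits an extra locus whenever m(IQ-TREE) < c ≤ m(FastTree). In nucleotide trees of close relatives, FastTree's means can be much higher, so a cutoff set for IQ-TREE can end up admitting nearly everything.

Now write down this collection's rule: keep a locus when it has one copy in every genome and length ≥ 450. The term m(P) appears nowhere in that rule, and it supplies no weights. Changing every support would leave the gene set, the concatenated alignment and the overview's branch lengths untouched.

The nine-in-ten figure thus describes FastTree's scores and decides nothing, so there is no cutoff to recalibrate. Go ahead with FastTree, treat the nearly identical genomes as candidates for thinning, and choose representatives from each cluster.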